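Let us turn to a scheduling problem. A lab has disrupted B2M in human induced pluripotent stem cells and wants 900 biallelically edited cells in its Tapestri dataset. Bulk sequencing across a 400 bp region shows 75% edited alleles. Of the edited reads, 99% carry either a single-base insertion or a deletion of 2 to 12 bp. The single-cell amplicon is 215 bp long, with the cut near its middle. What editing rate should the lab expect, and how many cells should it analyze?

Before we carry a bulk rate over to droplets, we ask what sizes the edits are. When a guide produces many deletions longer than about 40 bp, as can happen near microhomologies, a short single-cell amplicon may under-report them even though both primers can bind. The proposed reason is that shortened products yield too few reads to pass the per-cell filters. The evidence is narrow and the cutoff provisional, but in that situation we would plan on the small-indel frequency alone.

Now look at this lab's alleles. Ninety-nine percent of the edits change the length by twelve bases or fewer. There is almost nothing for that bias to remove, so the bulk rate is the right starting expectation.

You can confirm this quickly. The edited fraction E is 0.75, and the share L of edits that are long deletions is at most 0.01. Losing every one would leave E × (1 − L), about 74%. Next, subtract the largest common deletion from the amplicon. Taking 12 from 215 leaves 203 bp, comfortably above the region below roughly 170 bp where we would worry. We therefore keep the panel, apply no discount, and expect about 75%.

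From here the work is routine. Run a small pilot on the same population used for bulk sequencing, and check that the allele-level rates and indel-length histograms agree. Record the fraction of cells that receive a genotype and the fraction of those edited on both copies. We measure that second number because the two alleles in a cell need not be edited independently.

Finally, divide the number of cells wanted by both fractions. Suppose, just for the arithmetic, that the biallelic fraction were 0.60 and the genotyping rate 0.80. Then 900 / (0.60 × 0.80) gives 1,875 cells to analyze. The lab can insert its own pilot values and book the run.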